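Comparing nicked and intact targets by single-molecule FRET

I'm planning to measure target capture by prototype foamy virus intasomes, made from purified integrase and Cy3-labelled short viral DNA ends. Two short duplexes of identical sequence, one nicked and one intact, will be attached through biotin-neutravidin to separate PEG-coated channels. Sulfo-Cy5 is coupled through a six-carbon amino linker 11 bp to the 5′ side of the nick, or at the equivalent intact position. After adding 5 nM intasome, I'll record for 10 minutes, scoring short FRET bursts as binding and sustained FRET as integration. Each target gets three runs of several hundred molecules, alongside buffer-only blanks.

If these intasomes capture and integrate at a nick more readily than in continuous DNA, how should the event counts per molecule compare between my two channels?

Let's draw what makes an event visible. An intasome has to hold a Cy3 within roughly 7 or 8 nm of the Cy5 for about a camera frame or longer. Eleven base pairs span about 3.7 nm, so with Cy3 near the joining end of the viral DNA, capture at the nick should be in range. Could the acceptor obstruct capture or attract it? It lies near the edge of the footprint, but it is water-soluble, flexibly tethered and identical in both targets. It would have to nearly block the nick, or be a much better target itself, to erase the difference, and neither is likely.

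Next we should ask whether we see both targets equally well. A nick positions the intasome near our acceptor, whereas intact DNA allows several positions, some giving weak FRET. We could therefore undercount intact events. On a short duplex, though, there are few places where the whole intasome can sit far from the dye. This may inflate the ratio somewhat, but it won't reverse it.

Finally, could integration use up the nicked targets and so reduce their burst counts? That would require most captures to go straight to strand transfer, or most targets to become occupied early. Capture is reversible, and with 5 nM intasome over ten minutes we would expect many more visits than integrations. Counting bursts only over the time before a molecule integrates or its Cy5 bleaches takes care of the remainder.

So we should see more short bursts per molecule in the nicked channel, and a larger fraction of molecules reaching sustained FRET, probably clustered around one FRET value because the nick fixes the position. The intact channel should give fewer of both, possibly with almost no integrations, and the blanks essentially none. The size of that difference is what the experiment will measure.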